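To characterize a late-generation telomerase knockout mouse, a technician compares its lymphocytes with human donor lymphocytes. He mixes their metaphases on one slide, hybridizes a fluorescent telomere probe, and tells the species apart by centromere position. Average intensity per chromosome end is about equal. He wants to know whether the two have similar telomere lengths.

**When does an apparent match between mouse and human mislead?**
It misleads when lengths come from restriction fragments. Mouse HinfI fragments include roughly 10 kb of subtelomere, which must be estimated by extrapolating length against signal to zero across equally loaded lanes, and then subtracted.

**Does that DNA contribute here?**
It does not. He measured fluorescence from a probe that binds the repeats, so adjoining nontelomeric DNA adds nothing.

**What should he conclude?**
The average repeat lengths are similar. He should report the mouse-to-human intensity ratio with its uncertainty, without subtracting any offset.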